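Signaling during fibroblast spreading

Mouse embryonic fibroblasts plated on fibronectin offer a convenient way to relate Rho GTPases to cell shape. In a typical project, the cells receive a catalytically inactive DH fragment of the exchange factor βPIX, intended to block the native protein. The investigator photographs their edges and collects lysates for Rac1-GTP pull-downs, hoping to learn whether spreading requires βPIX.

Whether an inactive fragment blocks anything depends on what it captures. Sequestering a substrate or activator lowers activity, but sequestering an inhibitor raises it. The DH domain is where myosin II binds and suppresses Dbl-family exchange factors, so the intended blocker may release them. Continued spreading would then say little about the need for βPIX.

Establish the direction first. Express tag alone, inactive fragment and wild-type fragment, with matched expression, serum exposure and plating times. Divide bound GTPase by total GTPase, then by the tag-only value. Assay both Rac1 and Cdc42, since myosin inhibition may favor Rac1 in fibroblasts and Cdc42 in neurons. The literature is inconsistent, which makes this local check necessary.

If both fragments activate, recover endogenous βPIX with an antibody directed outside the DH domain and look for a reduced myosin IIB/βPIX ratio. Compare with cells given 50 µM blebbistatin for 30–60 minutes. Lost binding can also follow activation, so test whether it persists under dominant negative PAK1 and whether activation requires endogenous exchange factors.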